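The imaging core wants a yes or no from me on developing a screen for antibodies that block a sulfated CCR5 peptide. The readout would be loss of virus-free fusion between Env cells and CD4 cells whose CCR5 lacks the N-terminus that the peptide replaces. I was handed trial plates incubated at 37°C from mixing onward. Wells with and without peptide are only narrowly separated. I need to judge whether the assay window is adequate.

I cannot reject the screen on these plates, because the window is the peptide rescue itself, and this schedule may shrink it severalfold. Env probably inactivates while the truncated receptor is still slowly engaging. That engagement apparently needs bound peptide, so dispensing peptide last, after a preincubation, would not help.

On my next plate, 200 μM peptide goes in with the cells. They stay for two hours at the warmest nonfusing temperature, which I will check near 27°C, followed by two hours at 37°C in the same medium. Only the intact CCR5 reference gets its colder hold near 18°C. Wells receiving saturating gp41 inhibitor just before warming should remain essentially unmixed.

I will score F = fused / (fused + unfused targets contacting effectors). The window is F(with peptide) − F(without), and dividing by F(intact) and multiplying by 100 gives percent rescue.

The benefit is not established across Envs, so direct-coculture and late-peptide wells go alongside, using the same target batch. I will extend the hold until rescue plateaus, then decide by comparing the window with well-to-well scatter.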